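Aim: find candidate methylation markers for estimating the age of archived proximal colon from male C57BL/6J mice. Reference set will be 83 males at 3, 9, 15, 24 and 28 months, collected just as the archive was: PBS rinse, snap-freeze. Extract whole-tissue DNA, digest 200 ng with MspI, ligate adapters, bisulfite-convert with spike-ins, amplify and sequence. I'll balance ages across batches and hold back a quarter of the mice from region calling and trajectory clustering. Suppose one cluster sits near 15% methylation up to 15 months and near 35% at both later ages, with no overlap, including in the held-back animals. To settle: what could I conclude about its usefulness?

The marker needs to track age and behave alike in reference and archived tissue, so the first question is whether handling could create a 20-point gap. PBS removes luminal contents and some loose epithelium, while residual bacterial DNA mostly costs reads. Snap-freezing ruptures cells but preserves methylation, which is also stable in frozen storage. Both collections receive the same treatment.

MspI selects CCGG-flanked fragments regardless of methylation at the internal CpG. End preparation for adapter ligation adds artificial cytosines, which are routinely trimmed from the reads. Bisulfite fragments DNA and reads hydroxymethylcytosine as methylated, and amplification can favour certain templates. These effects may shift absolute percentages, but explaining the gap would require a large bias aligned with age. Conversion failure is typically around a percent or less and is monitored by the spike-ins, while balanced batches make such alignment unlikely.

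Cell composition is a more plausible contributor, since older colon may contain different proportions of epithelium, muscle and immune cells. Explaining the whole gap would require at least a fifth of the DNA to shift between cell types with completely opposite methylation. Even that would leave the marker useful, because a reproducible age-related change in composition still predicts age in similarly collected whole tissue. It would limit claims about changes within cells, which the aim does not require.

The cluster is therefore a good candidate for distinguishing mice aged 15 months or less from those aged 24 months or more, supported by clean separation in roughly 20 held-back animals. A cutoff near 25% is a reasonable starting point for archived male C57BL/6J proximal colon. It cannot resolve 3, 9 and 15 months, or 24 from 28, and its behaviour between 15 and 24 months is unknown. Finer estimates would need additional markers and reference animals at intermediate ages.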